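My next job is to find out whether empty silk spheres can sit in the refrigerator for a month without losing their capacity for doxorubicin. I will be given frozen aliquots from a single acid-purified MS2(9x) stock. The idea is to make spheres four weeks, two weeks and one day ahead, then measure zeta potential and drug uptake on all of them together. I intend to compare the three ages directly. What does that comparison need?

A rushed result could blame storage for a difference that really came from unequal sphere masses or different drug solutions. Spheres settle, so I need to resuspend them well, establish the mass in each suspension, and use one drug solution throughout.

Could purification mislead me too? It could if the old spheres came from heat and guanidine stock and the fresh ones from acid stock. Acid-route spheres can be about twice as negative and load substantially more doxorubicin, which would look just like decay with age. But all my aliquots come from a single stock. Whatever the route contributes is shared by every group, so I can leave it out of the interpretation.

On each preparation date I will make three independent lots. For each, I will mix one volume of 10 mg/ml silk into ten of 2 M potassium phosphate at pH 8, wait 2 hours at room temperature, and dialyze overnight against water. They will all go into the same kind of tube on the same refrigerator shelf.

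When the last lots are ready, I will dialyze a portion of every lot overnight against 10 mM NaCl and read its zeta potential. I will dry and weigh a known volume of each water suspension to get its concentration. Then I will incubate 1 mg of spheres overnight in 1 ml of 25 µg/ml doxorubicin in water, protected from light, alongside a tube without spheres to reveal any other drug loss.

After spinning, I will read the supernatants against one standard curve. The concentration lost, times the volume, over the sphere mass gives me loading.

I will compare the three ages directly, as planned, and read a decline larger than the scatter among lots as an effect of storage.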